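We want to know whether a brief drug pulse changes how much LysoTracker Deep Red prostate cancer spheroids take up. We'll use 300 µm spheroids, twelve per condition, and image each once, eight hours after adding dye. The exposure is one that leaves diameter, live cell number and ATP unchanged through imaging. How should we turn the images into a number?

Cumulative bleaching needn't trouble you with a single image each. The obvious number is summed fluorescence, and with any such score I ask whether the groups differ in how much material goes into it, since that alone can separate them. Calcium imaging, for example, can make activity seem to propagate more weakly in an animal simply because fewer neurons were recorded.

After days of growth-inhibiting treatment, spheroids do differ in that way. Deep Red labels their living outer layers, so the total becomes a viability measure and sinks with ATP as dose rises. But that requires unequal amounts of living tissue, and your groups will match in both size and live cell number.

Go ahead with the ordinary measurement. Outline each spheroid, subtract background, sum the fluorescence and divide by the vehicle average. A consistent difference will indicate altered dye uptake.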